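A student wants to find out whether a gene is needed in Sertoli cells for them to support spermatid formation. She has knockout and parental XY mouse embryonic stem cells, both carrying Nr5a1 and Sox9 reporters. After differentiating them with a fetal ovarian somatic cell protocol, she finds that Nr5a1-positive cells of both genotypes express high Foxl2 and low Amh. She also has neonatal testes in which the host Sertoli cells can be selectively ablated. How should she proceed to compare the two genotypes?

**Question 1. Are her present cells suitable for the comparison?**

No. Even the parental cells have an ovarian profile, so failure to support spermatids would say nothing about the gene. She first needs to redirect both lines by inhibiting WNT. Raising FGF9 will not accomplish this. Nor should she remove BMP4 on account of its ovarian role in embryos, because functional Sertoli-like cells form with it and its withdrawal is untested.

**Question 2. How should she prepare the donor cells?**

After 42 hours of epiblast-like induction, she should use supplemented Glasgow's medium, ideally with 10% KnockOut Serum Replacement. Aggregation on day 0 requires 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. The day 2 medium contains 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.

The critical change comes on day 4, when she supplies **20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9**. She should not assume that a conventional 2 μM dose will work. At about day 8, she sorts the Nr5a1-high, Sox9-high, PDGFRα-negative fraction.

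**Question 3. How does she reach an interpretable answer about the gene?**

She first checks identity. Parental cultures without IWR1 should leave the sorting gate almost empty, while treatment should increase Amh, Dhh and Hsd17b3 and decrease Foxl2, Fst and Rspo1. AMH and PAX8 staining guards against counting Sox9-positive supporting-like cells. If only the knockout fails here, the gene may affect differentiation itself.

She then injects equal numbers of sorted cells into neonatal seminiferous tubules, ablates the host Sertoli cells and cultures the tissue for five to seven weeks. She compares spermatid formation in donor-lined tubules with similar engraftment, without expecting mature sperm. Functional evidence for this approach is narrow, so her parental line must support spermatids before a knockout failure means anything.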